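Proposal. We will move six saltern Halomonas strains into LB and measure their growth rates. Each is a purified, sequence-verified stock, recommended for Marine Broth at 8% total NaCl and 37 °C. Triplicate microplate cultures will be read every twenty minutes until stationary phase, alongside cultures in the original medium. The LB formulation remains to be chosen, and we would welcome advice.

Review. Mixed or mislabelled cultures are little risk with purified, verified stocks. The natural choice is to retain the recommended NaCl, and I did pause over that, since a level that suffices in one base can be inadequate in another. Halomonas often requires more salt in LB, for unexplained reasons, and the resulting failures can pass for mineral deficiencies.

That trouble, however, falls almost entirely on strains listed at 2–5%. These are listed at 8%, which is already the best-supported starting level for LB. Matching therefore gives just the medium I would recommend anyway.

Keep the listed concentration, using 10 g tryptone, 5 g yeast extract and 80 g total NaCl per litre. Preculture in it at 37 °C, start the curves at OD600 0.05, and read against blanks of the same medium.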